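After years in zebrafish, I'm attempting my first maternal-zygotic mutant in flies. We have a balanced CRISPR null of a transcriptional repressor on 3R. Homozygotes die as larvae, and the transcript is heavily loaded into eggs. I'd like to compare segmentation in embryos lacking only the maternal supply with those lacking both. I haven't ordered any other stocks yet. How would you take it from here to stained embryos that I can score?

I'd make germline clones using FLP and ovoD1, which blocks oogenesis so that only homozygous mutant clones produce eggs. Allow about three months.

1. Order FRT82B, FRT82B ovoD1, an X-linked hsFLP and a TM3 ftz-lacZ balancer from Bloomington.
2. Recombine your null onto FRT82B. Select on G418, establish balanced lines and confirm the allele by PCR. Genes near the FRT need more candidates.
3. Cross hsFLP; FRT82B null/balancer virgins to ovoD1 males. Heat shock second to third instar larvae in a 37°C water bath for one to two hours on two consecutive days.
4. Cage 50 to 100 non-balancer virgin daughters with null/TM3 ftz-lacZ males. Unshocked sisters should lay nothing. Make control clones with plain FRT82B.
5. Collect embryos aged two to four hours at 25°C, dechorionate in 50% bleach, fix for 20 minutes in 4% formaldehyde with heptane, and devitellinize in methanol.
6. Stain for Eve and beta-galactosidase, using Engrailed on older collections. Embryos with lacZ lack only the maternal supply, and negatives should lack both. Genotype from gastrulation onward, when the reporter is clear. Check that about half stain, since losing a maternal regulator may weaken ftz-lacZ itself. If far fewer do, validate another marker before calling negatives null.

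Do cuticle preps first for a quick look at the phenotype. If only control clones yield eggs, the gene is probably needed in oogenesis. Try maternal-tubulin-GAL4 driving an shRNA, which spares the earliest stages.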